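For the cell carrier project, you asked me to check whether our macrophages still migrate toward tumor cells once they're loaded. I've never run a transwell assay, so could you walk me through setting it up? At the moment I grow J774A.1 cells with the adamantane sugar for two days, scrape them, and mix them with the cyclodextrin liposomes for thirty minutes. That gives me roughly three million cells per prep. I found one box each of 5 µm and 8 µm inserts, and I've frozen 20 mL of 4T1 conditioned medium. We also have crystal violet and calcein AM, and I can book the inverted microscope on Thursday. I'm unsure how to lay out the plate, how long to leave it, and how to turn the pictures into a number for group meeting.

Start with the 8 µm inserts and a six-hour run. Use untreated, labeled but unloaded, and loaded cells, scraped identically. The adamantane sugar itself can activate RAW 264.7 macrophages and increase migration. If J774A.1 cells respond similarly, that could hide a loss from loading.

Assuming 24-well inserts, test each group against these lower wells in duplicate (18 inserts):

- Unconditioned medium, with serum matched to your 4T1 medium, gives the baseline.
- Conditioned medium, thawed and spun clear, tests attraction.
- Medium with 10% serum is the positive control. If your baseline already contains that, add about 10 nM C5a.

Start the sugar on Tuesday. On Thursday, load half the labeled cells, wash off free liposomes, and resuspend each group at 500,000 live cells/mL in baseline medium. Put 600 µL below and 200 µL of cells above, checking for bubbles under the membrane.

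After incubating at 37 °C, fix in 4% paraformaldehyde for 15 minutes, stain with 0.1% crystal violet for 20 minutes, rinse, and gently swab the upper face clean.

Photograph five preset fields per insert at 20× and count cells in Fiji, blinded. Average each insert, then plot cells per field and fold change over each group's baseline. Your headline number is loaded migration as a percentage of untreated, after subtracting baselines. Beside it, show labeled versus untreated for the sugar's effect, and loaded versus labeled for the liposomes' effect. Call it preliminary until you have three independent preps.

If few cells cross, run overnight, and if the baseline is crowded, try 5 µm.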